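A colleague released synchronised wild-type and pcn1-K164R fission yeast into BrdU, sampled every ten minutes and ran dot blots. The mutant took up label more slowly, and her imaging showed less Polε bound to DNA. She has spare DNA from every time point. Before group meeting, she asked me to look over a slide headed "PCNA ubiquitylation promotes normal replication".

The heading should read "K164R impairs replication and is probably hypomorphic". Deleting the ubiquitin ligase Rad18 leaves bulk progression nearly normal, and deleting either Rad18 or the SUMO ligase Pli1 does not detectably lower bound Polε. Both her defects therefore probably reflect partly defective PCNA. Even "suggests a role for modification" goes too far.

Results differ between labs, so she should check by repeating the experiment with rad18Δ, pli1Δ and rad18Δ K164R added, scoring S-phase entry separately from progression. A defect belongs to ubiquitylation only if rad18Δ and K164R share it and the double mutant is no worse.

Her main strain should become rad18Δ, whose defects dot blots can miss. She should sequence BrdU immunoprecipitates, multiply each bin's enrichment over input by the fraction of the genome replicated, and divide by that bin's final enrichment. Comparing strains at 25%, 50% and 75% completion should reveal lagging late regions. Less loaded PCNA in late S phase and more S1-sensitive single-stranded gaps would corroborate that.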